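**Study guide: interpreting a missing signal**

A membrane biologist would naturally assume that a protein on the cell surface can be tagged by attaching biotin to its external lysines. Yet mouse TMC1 labels weakly even when it reaches the surface, probably because those lysines lie against the membrane or are tied up in salt bridges.

Likewise, a protein can seem unable to bind lipids spotted on a sheet if the sheet is first coated with blocking protein. The lipids are still there, but the bulky blocker possibly covers their small head groups.

In both assays, something present seems absent, apparently because the probe cannot get at it.

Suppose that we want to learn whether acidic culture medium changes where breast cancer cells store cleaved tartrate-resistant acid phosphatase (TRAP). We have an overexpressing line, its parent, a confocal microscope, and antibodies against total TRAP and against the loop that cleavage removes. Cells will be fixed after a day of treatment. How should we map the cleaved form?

Neither antibody detects the product specifically, so any map would rest on missing signal, which an obstructed site also produces.

| Target | Site needed | Suspected obstacle | False reading |
|---|---|---|---|
| TMC1 | Lysines | Membrane or salt bridge | Poor delivery |
| Lipid | Head group | Blocker | No interaction |
| TRAP precursor | Loop | Fold or partner | Cleavage |

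Subtracting loop from total staining could therefore exaggerate the cleaved stores. The lipid assay can be improved by adding blocker and test protein together, but here there is no identified obstacle to avoid.

Vesicles with total staining alone occur even in cells without detectable cleaved TRAP, and may hold concealed precursor. Check by reducing blot that the parent has precursor but no cleaved form in either medium. Then stain and image both lines identically, in three or more independent cultures. A mismatch confined to cells with cleavage is worth confirming on blots of isolated vesicles. If it persists in the control, map the vesicles without assigning an isoform.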